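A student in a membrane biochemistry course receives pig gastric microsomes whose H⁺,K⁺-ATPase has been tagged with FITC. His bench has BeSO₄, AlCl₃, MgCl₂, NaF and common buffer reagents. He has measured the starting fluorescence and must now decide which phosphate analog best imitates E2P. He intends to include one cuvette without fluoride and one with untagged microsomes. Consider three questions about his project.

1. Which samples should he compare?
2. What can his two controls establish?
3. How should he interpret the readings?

1. He should compare beryllium fluoride and magnesium fluoride with authentic E2P, leaving the aluminum state to structural or radioligand methods. Aluminum fluoride can suppress FITC emission so strongly, and apparently so nonspecifically, that a simple three-way ranking would mislead him. In separate potassium-free samples, he should use 5 mM MgCl₂ plus 5 mM phosphate, 1 mM BeSO₄ plus 4 mM NaF, and 5 mM MgCl₂ plus 10 mM NaF.

2. They reveal effects of the metal salts alone and changes in background light. The quenching needs the tag and the complex in one cuvette, so both controls can pass while an aluminum trace is badly distorted. Complete mixtures added to free dye and denatured tagged microsomes, with pH checked, would test for it.

3. He should wait for each plateau, allowing about nine minutes for magnesium fluoride, and find 100 × (plateau − baseline)/baseline after dilution and drift corrections. A rise like that of E2P, expected with beryllium, fits the actuator domain shielding the tag. A fall with magnesium fits the actuator and nucleotide domains parting. Neither reports on the luminal gate.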